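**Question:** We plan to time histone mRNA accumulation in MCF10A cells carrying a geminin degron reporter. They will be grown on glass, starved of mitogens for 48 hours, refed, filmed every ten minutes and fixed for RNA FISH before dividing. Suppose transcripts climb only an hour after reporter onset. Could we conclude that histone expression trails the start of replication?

**Best answer:** You would be dating replication by a convention from cycling cells. Carry a convention into a new population and it reports the old population's behaviour. Pharmacologists meet this when rats exhale almost none of a radiolabel: assume that mice do likewise, and you can miss a sizeable part of their absorbed dose.

Your unmeasured quantity is the wait between reporter onset and DNA synthesis. It is near zero in cycling MCF10A, but limited evidence puts it at about an hour after starvation. That could be your entire histone lag.

So you need an offset first. Film released and cycling wells, pulse EdU for 10–15 minutes and fix immediately. Bin cells by time since onset, and find where median EdU stays above G1 background in each condition. Add the released cells' delay to their onsets, then ask whether the transcripts still come later.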